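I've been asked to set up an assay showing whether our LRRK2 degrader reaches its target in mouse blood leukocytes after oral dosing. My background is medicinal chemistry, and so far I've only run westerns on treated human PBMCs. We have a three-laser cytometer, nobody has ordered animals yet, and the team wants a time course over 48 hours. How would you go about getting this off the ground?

I'd measure loss of total LRRK2 by western first, since you already run that assay and degradation is good evidence that the compound reached its target. Expect fainter bands than from human PBMCs. Flow would allow smaller, repeated bleeds, but wild-type mouse cells may hold too little LRRK2 to stain above background, and changing antibody is unlikely to fix that.

1. Talk to your animal facility now, as approval may take longest. Ask for an experienced person to dose and bleed, and for surplus blood and spleens. If the team wants flow, order BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose myeloid cells give a measurable signal. Add knockouts for background and a few nontransgenic littermates to test whether native levels are detectable.

2. Confirm degradation in mouse splenocytes with a concentration series at 4 and 24 hours. Human potency may not carry over, particularly with cereblon recruiters. Include an analogue that cannot bind the ligase.

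3. Practise on mouse blood. A terminal bleed gives roughly 0.5 to 0.8 mL and a few million leukocytes. Collect into EDTA, lyse the red cells, wash cold and extract promptly with plenty of protease inhibitors. Use a knockout-validated antibody that recognises mouse LRRK2, such as N241A/34, and normalise to total protein. A dilution series will show whether you can detect 90% loss.

4. Pilot vehicle against one dose, with three mice each at 6 and 24 hours. Choose the dose from oral exposure data, or start around 30 mg/kg if tolerability supports it.

5. Run terminal groups of four at 2, 6, 24 and 48 hours, with vehicle groups at 6 and 48 hours, making 24 mice. Save plasma for drug levels and freeze spleen as a backup.

6. Stain a little of each sample for CD45, CD19, CD3, CD11b, Ly6G and Ly6C. LRRK2 varies between cell types, so a change in the mix can mimic degradation.

If the pilot shows no loss, low unbound plasma levels point to formulation or clearance, while very high levels raise the possibility of a hook effect. If the blot is too faint, move to a sensitive LRRK2 immunoassay such as MSD. For repeated studies, intracellular flow is worth developing on your three lasers. Titrate Alexa Fluor 647-conjugated c41-2 on transgenic and knockout spleen, then check that blood monocytes separate well enough to show partial loss. Overexpression may alter degradation, so report it and confirm key time points by western in wild types.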